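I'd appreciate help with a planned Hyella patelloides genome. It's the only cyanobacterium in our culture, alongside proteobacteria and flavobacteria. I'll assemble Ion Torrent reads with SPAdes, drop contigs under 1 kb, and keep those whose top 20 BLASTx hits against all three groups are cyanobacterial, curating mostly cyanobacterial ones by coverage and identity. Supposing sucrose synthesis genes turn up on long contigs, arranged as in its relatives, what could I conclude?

Let's follow the DNA and ask how a companion's genes could end up labelled as Hyella's. Lysis may favour the heterotrophs over sheathed Hyella cells, and extraction reagents can add traces of bacterial DNA. Those effects change read proportions, but don't make foreign sequence look cyanobacterial. Some proteobacteria do make sucrose, so one gene on a short contig could fool us. Here, though, we would need a long foreign or chimeric contig with cyanobacterial hits and the relatives' gene order. With both companion groups in the search and no second cyanobacterium present, that is very unlikely.

Next we ask what gets lost. Shearing, size selection, the 1 kb cutoff and the BLAST filter can cost us repeats, unusual genes or recently acquired islands. That would weaken a claim that a gene is absent, but it doesn't undermine genes we have found.

Then we have the sequencing chemistry. Ion Torrent miscounts homopolymers, which can make an intact gene appear frameshifted. We would recheck any such break, but these errors cannot invent a pathway in its conserved context.

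So we can conclude that the genes belong to Hyella and that it very likely has the genetic capacity to make sucrose as its relatives do, assuming intact genes for the necessary steps, typically sucrose-phosphate synthase and phosphatase. Whether it actually accumulates sucrose, for example under salt stress, would take a metabolite measurement.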